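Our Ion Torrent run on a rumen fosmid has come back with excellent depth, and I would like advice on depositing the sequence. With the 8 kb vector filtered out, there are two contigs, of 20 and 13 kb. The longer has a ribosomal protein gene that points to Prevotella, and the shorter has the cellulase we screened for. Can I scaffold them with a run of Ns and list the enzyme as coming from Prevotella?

Scaffolding with Ns is customary, but it assumes both pieces belong to one insert. Ligation can also produce a vector, insert, vector, insert circle. Ion Torrent reads are too short to distinguish the identical backbones, and filtering erases the junctions. That circle would measure 49 kb, which still packages.

Assemble untrimmed long reads that span every backbone and both its flanks. Then digest with an enzyme cutting only once per backbone and nowhere else: two fragments totaling 49 kb support two inserts. Meanwhile, deposit separate contigs with linkage unknown, and classify the cellulase contig independently.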